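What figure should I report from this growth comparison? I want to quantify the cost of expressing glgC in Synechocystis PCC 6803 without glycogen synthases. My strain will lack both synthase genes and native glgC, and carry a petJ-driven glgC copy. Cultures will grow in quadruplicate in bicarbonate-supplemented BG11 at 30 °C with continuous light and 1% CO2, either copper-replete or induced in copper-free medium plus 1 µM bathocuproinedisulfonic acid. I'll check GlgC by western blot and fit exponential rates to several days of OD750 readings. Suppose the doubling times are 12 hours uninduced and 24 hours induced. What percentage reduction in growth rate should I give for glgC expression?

Growth rate is ln 2 divided by doubling time, so your values correspond to 0.058 and 0.029 per hour. Whether that difference belongs to glgC depends on two assumptions in the method.

Inducible comparisons work best with an inducer that the cell otherwise ignores, whereas you are withdrawing a nutrient. In an organism that depends on plastocyanin, this alone could slow photosynthesis severely. Synechocystis, however, replaces plastocyanin with cytochrome c6, and that natural switch is exactly what the petJ promoter reports. Copper withdrawal also affects cytochrome c oxidase, but respiration contributes little to growth under continuous light with ample carbon. With only 1 µM chelator, I would expect a small effect, far short of a halving. Even a 10% slowdown from the medium would only move your estimate to about 44%. Growing the parent without the glgC cassette in both media would document this.

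Optical density fitting was developed for dilute, uniform cells that scatter a steady amount of light per unit biomass. Glycogen storage can upset that relationship, but neither of your cultures can make glycogen, and 750 nm largely avoids pigment absorption. ADP-glucose accumulation might alter cell size, yet a constant change in scattering shifts only the intercept of the log plot. Even a gradual 20% drift is small beside the eightfold separation your rates would produce over three days. Because phototrophs shade themselves and induction takes time, fit the log-linear stretch after GlgC appears and before the cultures become dense.

With those doubling times, report a 50% reduction in specific growth rate on inducing glgC in the synthase-deficient background, calculated as 1 − 12/24. Give both doubling times and the induction conditions alongside it. The 100% figure describes the increase in doubling time and should not be used for the loss of growth rate.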